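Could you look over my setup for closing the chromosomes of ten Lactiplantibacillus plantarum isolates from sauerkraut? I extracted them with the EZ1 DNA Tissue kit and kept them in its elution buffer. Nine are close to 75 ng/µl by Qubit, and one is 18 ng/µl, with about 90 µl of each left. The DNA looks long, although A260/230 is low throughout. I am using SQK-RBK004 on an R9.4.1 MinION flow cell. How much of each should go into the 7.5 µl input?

Most people would aim for 400 ng, taking 5.3 µl of the stronger extracts and filling the whole volume with the weak one. I would avoid that. Anything over 2 µl of EZ1 eluate is said to hinder this transposase-based preparation, and sodium azide may be responsible.

For your nine stronger samples, mix 2 µl with 5.5 µl of nuclease-free water and carry on. You will have 150 ng, and closure is achievable with around 125 ng. Your low ratios are expected in this buffer and are no reason on their own to purify.

The tenth would supply only 36 ng, so move it into water. Add an equal volume of AMPure beads, flick to mix, wash, and elute in about 20 µl. Requantify, take whichever is smaller of 7.5 µl or 400 divided by the new concentration, and top up to 7.5 µl.

Sequence until each barcode has 50× coverage or better. The 2 µl figure has little evidence behind it, so consider spending your two spare barcodes on one isolate, once at 5.3 µl and once after bead cleanup.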